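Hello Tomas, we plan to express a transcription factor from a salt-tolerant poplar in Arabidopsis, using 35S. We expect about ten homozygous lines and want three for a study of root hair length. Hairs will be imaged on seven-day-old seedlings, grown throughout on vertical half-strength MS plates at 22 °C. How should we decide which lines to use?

Choosing lines by expression can mislead when the experiment imposes conditions that the screen lacked, because stress can alter transcription and RNA survival. In a salt assay, a 35S transcript that looked abundant beforehand can dwindle and conceal a real benefit.

That requires a stress between screening and scoring. Your gene comes from a salt-tolerant tree, but your seedlings stay on ordinary medium throughout, so an ordinary screen measures the expression that matters.

Grow all the lines and wild type as you would for imaging, and collect three independent pools of roots on day seven. Run qPCR, normalise to stable reference genes, and take the three strongest lines to the microscope.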